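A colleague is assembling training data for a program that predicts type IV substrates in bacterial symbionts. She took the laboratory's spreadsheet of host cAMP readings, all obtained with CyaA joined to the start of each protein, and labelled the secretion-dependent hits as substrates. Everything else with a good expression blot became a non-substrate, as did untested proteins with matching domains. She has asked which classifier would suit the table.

Repair the negative labels before choosing a classifier, or it may learn which proteins tolerate this tag. Signals are usually C-terminal, yet certain substrates need CyaA at that very end for efficient delivery. Good expression cannot exclude this, and shared domains do not predict it.

Keep the controlled positives, relabel the tested negatives as inconclusive and leave untested relatives unlabelled. Assay unresolved proteins in both orientations, in wild type and secretion mutant. Assign "not detected" only when both fusions are expressed and negative while controls work. Nobody knows how common such misses are, so only retesting will reveal how many labels change.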